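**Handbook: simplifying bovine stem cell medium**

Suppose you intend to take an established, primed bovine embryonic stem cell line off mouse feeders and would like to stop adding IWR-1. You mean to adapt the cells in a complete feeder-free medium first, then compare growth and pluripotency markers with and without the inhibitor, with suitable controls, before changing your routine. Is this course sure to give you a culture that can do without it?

Run the comparison as planned, and keep your stock in IWR-1 until you have the answer. Cells that need it on feeders can grow and retain OCT4 and SOX2 without it for four to five passages in the system below. Success is not assured, because laboratories report different outcomes, so your own line must decide.

1. **Adapt the cells to the complete system.** Use vitronectin and N2B27 containing 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. Removing feeders and inhibitor together would leave any failure unexplained.
2. **Seed matched cultures with and without IWR-1.** This is the deciding comparison, since dependence on feeders does not establish dependence in the new system.
3. **Seed the same pair with 3 µM CHIR99021.** This WNT activator gives the inhibitor something to oppose. Without it, two matching cultures could simply reflect an inactive inhibitor stock.
4. **Maintain all four for four to five passages.** This covers the period in which feeder cultures lose their markers after withdrawal. Count cells at each split so that you notice slower growth.
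5. **Stain for OCT4 and SOX2.** In the activator pair, expect loss only where IWR-1 is absent. If withdrawal alone leaves the markers intact, this confirms that the cells still respond and the inhibitor works.
6. **Record the line, medium and duration.** The answer applies within those limits. Continue using IWR-1 for derivation, on mouse feeders and alongside 3 µM CHIR99021. Leaving it in also works for long-term feeder-free expansion, whereas permanent removal calls for checks of long-term stability, karyotype and differentiation capacity.
7. **Decide from the pair without activator.** If withdrawal reduces growth or either marker, keep IWR-1. If the cultures match, omit it for work within the period you tested.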